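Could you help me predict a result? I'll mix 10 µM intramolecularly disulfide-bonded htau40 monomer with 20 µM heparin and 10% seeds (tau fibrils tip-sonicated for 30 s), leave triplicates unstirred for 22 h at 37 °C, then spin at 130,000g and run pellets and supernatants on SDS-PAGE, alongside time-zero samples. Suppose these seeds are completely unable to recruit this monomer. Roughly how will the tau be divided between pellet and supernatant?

At 130,000g, fibrils sediment while monomeric tau, with or without bound heparin, stays in solution. Taking 10% seeds to mean monomer equivalents, you have 1 µM tau in fibrils and 10 µM as monomer. If the seeds cannot recruit, the pellet can only grow if the monomer forms fibrils by itself.

Heparin does induce tau aggregation, so could that happen here? It would require substantial nucleation and growth within 22 h. Full-length tau nucleates slowly at 10 µM without agitation, the intramolecular disulfide holds it in a compact form that nucleates more slowly still, and a twofold molar excess of heparin tends to spread tau across separate chains. Spontaneous fibrils should therefore contribute little over this period.

The 22 h samples should look essentially like the time-zero samples, with a faint pellet band from the added seeds, perhaps slightly weaker if the smallest sonicated fragments stay suspended. Expect roughly 10% of the tau in the pellet and 90% in the supernatant.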